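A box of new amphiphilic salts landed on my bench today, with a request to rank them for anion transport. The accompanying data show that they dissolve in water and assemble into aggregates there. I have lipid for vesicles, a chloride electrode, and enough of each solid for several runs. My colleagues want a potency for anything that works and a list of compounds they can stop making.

The rejection list is where I could do damage. Water looks like the natural solvent, but salts of this kind can give nothing from a water stock while transporting from DMSO. I could end work on a useful compound just through how I added it.

So I will dissolve everything at 5 mM in neat DMSO and dose the stirred suspension with no intermediate dilution in buffer. With 4 mL of 1 mM lipid, my starting dose of 10 mol% needs 0.10 × 1 mM × 4 mL / 5 mM, or 80 µL.

Weak transporters may need considerably more. I will keep the stock strength fixed, since it can influence aggregation, and use larger aliquots until the corresponding DMSO blanks leak too much. Hill fits of efflux at 270 seconds will give the doses for 50% release.

I shouldn't assume DMSO always wins. The evidence is narrow and inconsistent, and nobody knows why mostly aqueous stocks sometimes do just as well. I will repeat a few salts from water and 95:5 water/ethanol, holding assay, dose and vesicle batch constant. Every potency will carry its stock solvent and concentration.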